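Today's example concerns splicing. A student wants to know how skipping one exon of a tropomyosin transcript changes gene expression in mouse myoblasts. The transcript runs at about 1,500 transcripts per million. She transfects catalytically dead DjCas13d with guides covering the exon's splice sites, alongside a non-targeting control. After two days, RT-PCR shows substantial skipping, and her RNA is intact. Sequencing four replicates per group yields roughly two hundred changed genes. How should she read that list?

She can read it in the ordinary way. Let us see why, because DjCas13d on an abundant transcript should make you pause.

When an active Cas13d binds its target, its nuclease switches on and cuts bystander RNAs too. More target means more activated enzyme. With abundant transcripts, DjCas13d can push hundreds of genes up or down while the rRNA looks perfect, and a non-targeting guide cannot correct for that because it never switches the enzyme on. For such a knockdown you would choose hfCas13d, which usually depletes the target about as well and disturbs far fewer genes. Labs have had mixed results with that ranking, so you would check it in your own cells, by seeing whether an untargeted reporter dims with the targeting guide.

But look at which protein she used. It is catalytically dead. It works by sitting on the RNA and obstructing the splicing machinery, and the catalytic site that would cut the target is the same one that would cut bystanders. However much transcript it binds, there is no collateral cleavage. She has no reason to change enzymes.

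So she proceeds as usual. First, she checks library quality and sees whether the replicates cluster by treatment. Second, she counts junction reads and calculates exon inclusion as inclusion reads divided by inclusion plus skipping reads, after adjusting for the number of junctions supporting each form. Third, she tests targeting against non-targeting samples, controlling the false discovery rate and examining effect sizes. Fourth, she confirms the important genes with an independent guide or a splice-switching oligonucleotide, since any guide might bind somewhere unintended.

The genes that hold up are her candidates for responding to the loss of that exon.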